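Why would more protection leave something more fragile? I have been reading about folded DNA particles, which resist serum enzymes better when their long strand contains some sulfur-modified links. With heavy modification they misfold and degrade readily, possibly because base pairing weakens. I take from this that a helpful addition can overshoot, even while synthesis appears successful.

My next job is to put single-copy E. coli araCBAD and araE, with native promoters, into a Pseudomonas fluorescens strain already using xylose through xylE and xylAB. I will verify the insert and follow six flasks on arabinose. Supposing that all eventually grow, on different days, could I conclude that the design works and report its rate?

I too am adding something for safety without trying less, and could overshoot. The transporter corresponds to the sulfur, and a verified insert to successful synthesis. If AraE is harmful, late growth could come from mutants that have broken it, and their rate would flatter my design.

In xylose-engineered P. taiwanensis carrying XylE, one copy of araE can impede arabinose growth, probably by overexpression, while araCBAD suffices. Results elsewhere are mixed and my species differs, so I must test this before reporting anything. I will retest colonies from independent flasks and sequence their cassettes. If araE repeatedly carries stops or frameshifts, I will rebuild without it in the unevolved parent, accepting the explanation only if both lag and rate match the isolates.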